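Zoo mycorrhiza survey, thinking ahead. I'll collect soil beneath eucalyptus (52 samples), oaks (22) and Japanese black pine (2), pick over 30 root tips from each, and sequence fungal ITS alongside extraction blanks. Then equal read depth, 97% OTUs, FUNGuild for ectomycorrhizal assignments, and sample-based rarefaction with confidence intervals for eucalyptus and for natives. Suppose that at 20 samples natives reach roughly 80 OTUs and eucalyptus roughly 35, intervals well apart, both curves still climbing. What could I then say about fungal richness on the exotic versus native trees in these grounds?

We have a gap of about 45 OTUs at equal sample number and read depth, so let's ask what else could produce it.

First, our native curve pools oaks and pine, and mixing hosts adds fungi. But only two of the 24 native samples are pine. To erase the gap, they would need to supply over twenty OTUs each that occur nowhere else among the natives. A rough expectation is five to fifteen extra OTUs in total, which leaves most of the difference standing. Redrawing the curve for oaks alone will show this directly.

Second, soil beneath one tree can contain a neighbour's roots. Stray oak roots under eucalyptus would tend to add native fungi to the eucalyptus list, though, narrowing the gap we see.

Third, both curves are still climbing, so neither gives us a total. Eucalyptus could have a long tail of rare fungi, but that wouldn't undo a more than twofold difference at matched effort, and its 52 samples let us see how the curve continues.

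So we can say that, in these grounds, roots sampled beneath eucalyptus carry markedly fewer ectomycorrhizal OTUs than those beneath the native trees, which are mostly oaks: roughly 35 versus 80 per 20 samples, or a little under half. We should present that as richness accumulated at equal sampling effort. It doesn't give the full size of either fungal pool or show that being exotic causes the difference, but the local comparison stands.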